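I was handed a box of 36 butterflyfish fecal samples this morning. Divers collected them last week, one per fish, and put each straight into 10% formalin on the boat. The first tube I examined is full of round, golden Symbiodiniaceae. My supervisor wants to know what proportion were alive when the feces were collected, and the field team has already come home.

Everything is dead now, but I shouldn't need new samples. Scoring intactness would probably flatter the result, since dead cells can keep their shape. Symbiodiniaceae that entered 10% formalin alive reportedly still exclude trypan blue, so I'll stain aliquots at 0.16% for five minutes. Golden-brown will mean alive at fixation, blue will mean already dead, and each fish gets a value of brown/(brown + blue). The evidence is thin, so first I'll fix healthy and heat-killed symbionts and store them similarly. Only if their colors fail to separate will I settle for reporting intactness.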